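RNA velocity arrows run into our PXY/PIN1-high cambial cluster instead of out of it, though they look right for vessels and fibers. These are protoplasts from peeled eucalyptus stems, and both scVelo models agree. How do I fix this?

The arrows may be right and the cluster may be ray parenchyma, an endpoint. Peeling removes most cambial initials, and poplar rays can express PXY, PIN1 and WOX4. This may not hold in eucalyptus, so check in order:

1. The label may be wrong. Photosynthesis genes with little ANT suggest rays. Correlate the cluster with whole transcriptomes of microdissected rays, vessels and fibers, or see whether its in situ signal follows rays in tangential sections. Signal near the cambium alone won't exclude them. If it is rays, relabel it and seek separate ray and fusiform origins elsewhere. To capture initials, digest both exposed faces next time.
2. The kinetics may not fit. Both models share counts and similar assumptions, so their agreement means little, and plant data have few intronic reads. Inspect phase portraits for the top 20 driver genes. If they are shapeless clouds, refit using genes with clear curves.
3. Protoplasting or cell cycle genes may dominate. Score both programs, exclude those genes and recompute neighbors, moments and velocity. A flip points to this cause.

Then root Slingshot or Palantir in the least differentiated cells, checking meristem genes and histone H4 against early vessel markers, with HB8 only as support. Check the order against orthologs in the AspWood section series. If identity stays ambiguous, report direction there as unresolved.

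Before any refitting, plot single-cell arrows on PCA, since UMAP streamlines alone can create a false sink.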